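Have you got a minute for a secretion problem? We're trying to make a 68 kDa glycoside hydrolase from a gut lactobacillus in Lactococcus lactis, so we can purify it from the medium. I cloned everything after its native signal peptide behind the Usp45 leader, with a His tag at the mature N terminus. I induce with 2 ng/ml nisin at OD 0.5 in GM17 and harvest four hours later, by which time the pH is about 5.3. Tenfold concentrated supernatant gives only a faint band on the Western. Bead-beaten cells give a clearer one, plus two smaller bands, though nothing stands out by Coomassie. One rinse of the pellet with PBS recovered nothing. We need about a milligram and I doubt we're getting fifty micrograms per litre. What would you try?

Check first whether you cloned a wall anchor. Many lactobacillus hydrolases have an LPXTG signal or wall-binding domains, and you kept everything after the signal peptide. PBS wouldn't release either, and anchored protein is easily discarded with bead-beating debris, so you may be making more than you think.

1. Run the sequence through InterPro and inspect the C terminus. Blot a 1 to 5 M LiCl wash, a mutanolysin digest in sucrose, and the protoplasts. Release by salt suggests noncovalent binding. Release only by digestion fits either covalent anchoring or tight noncovalent binding, so let the sequence guide what you remove. If there's an LPXTG signal or wall-binding domain, reclone without it, keeping the catalytic domain intact.

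2. Hold the pH at 6.5 to 7 with NaOH, since acid limits growth and can keep secreted protein stuck to cells.

3. If there's no anchor, suspect poor folding and HtrA cleavage, which would fit the smaller bands. Try 0.5, 2 and 5 ng/ml nisin at 25 and 30 °C, then an htrA mutant host.

4. Assay activity in the medium too, because clipping could remove your tag and hide secreted enzyme.

Exchange the medium into pH 7.5 to 8 buffer before nickel purification, as His tags bind poorly at 5.3. If yields stay low, express it without the leader or anchor in E. coli BL21(DE3) at 18 °C, which may be your quickest route to a milligram.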